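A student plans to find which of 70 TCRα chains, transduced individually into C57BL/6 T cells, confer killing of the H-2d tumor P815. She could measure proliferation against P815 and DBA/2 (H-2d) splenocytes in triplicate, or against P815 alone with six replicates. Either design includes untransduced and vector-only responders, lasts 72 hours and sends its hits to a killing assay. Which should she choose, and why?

Model answer: Polyclonal cells have alloreactivity of their own, but the untransduced and vector-only controls measure that in both designs.

The important feature is that candidates must perform a second task before anyone examines the one that is wanted. Such a filter rejects real positives that fail only the second task. Fungal mutants that fuse normally can likewise seem defective when fusion is scored by colony counts, probably because the fused cells fail to grow.

Here the wanted activity is killing, and the added task is dividing in response to P815. Tumor-only screens can discard about half the chains that confer killing, although the evidence is narrow. Poor costimulation is a plausible but unproven reason. Extra replicates can't be relied on to reveal a response that the stimulator barely elicits.

She should choose the first design, because splenocytes with the tumor's haplotype reveal many of the missed chains. Per 100,000 responders, she should plate 300,000 mitomycin-treated splenocytes or 50,000 treated tumor cells, with syngeneic controls for each. She should advance chains that pass either assay, since some respond only to tumor. Splenocytes may also display antigens that P815 lacks, so the final decision rests on killing P815 at 2:1 over 24 hours while sparing a syngeneic tumor.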